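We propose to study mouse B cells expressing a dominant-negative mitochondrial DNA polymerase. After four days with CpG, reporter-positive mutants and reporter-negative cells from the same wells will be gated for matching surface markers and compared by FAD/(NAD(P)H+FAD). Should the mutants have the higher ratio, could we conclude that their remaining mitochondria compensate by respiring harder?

Reviewer's comment: The internal control is welcome, but the inference applies a rule drawn from brief perturbations to a condition lasting days. Given that long, cells can alter both the size of their metabolite pools and the routes that feed them, and one reading can come to represent opposite states.

Here a high ratio might reflect brisk oxidation of NADH. It might also mean that the mutants missed the rise in NAD(P)H that CpG induces in their neighbours. FAD could meanwhile hold steady or increase, possibly because succinate dehydrogenase needs no mitochondrial genes, though that is unproven. The authors would then report respiratory failure as compensation.

The proposal should state that chronic impairment of mitochondrial DNA replication can raise this ratio in activated B cells even as respiration falls. Not every laboratory finds this, so it must be examined in this strain. Add unstimulated cells of each genotype to see whether mutant NAD(P)H stays near its resting level. Give aliquots 45–60 minutes in assay medium with or without glucose, then read before and after oligomycin, titrating around 10 µM and waiting for a plateau. Active respiration predicts a clear NAD(P)H increase, and deficiency predicts almost none. Verify either conclusion by measuring oxygen consumption in sorted cells.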